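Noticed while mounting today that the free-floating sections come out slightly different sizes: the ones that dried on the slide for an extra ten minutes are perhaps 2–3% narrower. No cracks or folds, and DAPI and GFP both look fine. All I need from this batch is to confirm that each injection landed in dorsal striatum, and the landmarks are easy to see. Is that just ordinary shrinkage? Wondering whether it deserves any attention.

Yes, that's ordinary shrinkage, and it doesn't need any attention. Free-floating sections contract a little as they dry, and 2–3% is also within the variation you get from brushing them onto the slide. You're judging the injection against landmarks that shrink along with it, so your placement calls won't change.

Go ahead and image the batch. A low-magnification DAPI and GFP overview showing the corpus callosum, lateral ventricle and anterior commissure is enough to match each section to the atlas. Take the injection centre from the needle track and brightest GFP, and note any spread up into the overlying cortex while you're there.

If you later need areas or fluorescence intensities from another batch, keep the drying time consistent by coverslipping once the surface sheen has gone. For this one, there's nothing to correct or remount.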